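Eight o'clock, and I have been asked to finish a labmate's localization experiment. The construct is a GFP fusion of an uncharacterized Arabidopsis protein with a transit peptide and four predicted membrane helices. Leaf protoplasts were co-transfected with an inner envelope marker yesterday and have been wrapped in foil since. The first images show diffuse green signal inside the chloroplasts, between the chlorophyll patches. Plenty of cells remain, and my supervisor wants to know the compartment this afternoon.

Calling this stromal would be premature. Under foil, import can proceed while thylakoid delivery stops, even for a protein with several membrane helices.

I will move some cells under the plants' growth lights for five hours now, keeping the rest wrapped at the same 22 °C. A second lit aliquot gets cycloheximide at the start, to ask whether protein already made can relocate. Then I will score about 16 cells from each against chlorophyll and the envelope marker. A climb in chlorophyll correlation from near zero toward 0.7 would point to thylakoids.

Today's answer will be provisional, since this short rescue is thinly documented and our protein may not need light. To settle it, I will split a fresh transfection in W5 between 12 hours of light and 12 hours of darkness, timed to the donors' day, with a soluble stromal control in both. If light moves only our fusion onto chlorophyll, I will report thylakoid association. If the two treatments agree, I can assign the compartment from either.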